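The inhibitor PR-957 is used to estimate how much of a tissue's proteasome activity comes from one subunit, β5i. A minimal dose established on a sensitive proteasome subtype leaves another subtype partly active, so the estimate comes out low. Calibrating on whatever responds first tends to exclude whatever needs more.

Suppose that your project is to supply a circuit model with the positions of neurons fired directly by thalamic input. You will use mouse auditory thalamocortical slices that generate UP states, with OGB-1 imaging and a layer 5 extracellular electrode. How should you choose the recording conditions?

One stimulus again acts on responders with different thresholds, so a minimal setting may miss the less sensitive. Current is the dose here, and the network appears to be the sensitive subtype: on limited evidence, UP states often begin below the current for short-latency spiking. Reducing current to avoid them would give the model too few input cells. Raising it alone would add network-driven ones, and with no clean window between these errors, you must change the bath.

1. In normal ACSF, increase the current until four pulses at 40 Hz consistently evoke UP states.
2. Wash in ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate.
3. Verify that the same current gives an unchanged early field potential and no UP states. If they persist, lower it and recheck both solutions.
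4. Map in high divalents, averaging at least nine burst-free trials.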